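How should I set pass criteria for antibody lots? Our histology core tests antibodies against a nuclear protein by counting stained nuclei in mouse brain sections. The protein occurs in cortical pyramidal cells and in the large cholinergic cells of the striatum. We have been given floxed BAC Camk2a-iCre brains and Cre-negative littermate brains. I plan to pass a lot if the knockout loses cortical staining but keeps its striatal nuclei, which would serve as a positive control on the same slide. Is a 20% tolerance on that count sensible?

That rule would probably reject your good antibodies. BAC Camk2a-iCre reaches beyond projection neurons and recombines in about four fifths of striatal cholinergic interneurons. With efficient deletion, a specific antibody should show around 80–90% fewer striatal nuclei, even with all the interneurons still present. Use the Cre-negative sections as your positive control, and set the knockout criterion as follows.

1. Confirm the exact driver with the donor, because independently made Camk2a lines can differ.
2. Co-stain control sections with a trusted lot and an antibody to choline acetyltransferase (ChAT). Record f, the share of protein-positive striatal cells that are cholinergic, and also the share of cholinergic cells carrying the protein.
3. Obtain sections from a cross of this driver to a Cre reporter, and record r, the share of ChAT cells that are labeled. Adult CaMKIIα staining cannot substitute, since even brief or ectopic Cre expression deletes a gene permanently.
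4. Calculate the expected knockout-to-control ratio as 1 − f × r. If f were 0.95 and r were 0.8, it would be 0.24. This assumes that other expressing cells are spared and old protein has cleared.
5. With the trusted lot, count positive nuclei per square millimeter in matched sections of both genotypes. Judge new lots against this measured ratio, because your locus may recombine more or less readily than the reporter.
6. Count ChAT cells separately. Normal density means that surviving cells have lost the antigen, which makes them a useful specificity control. Reduced density suggests cell loss or ChAT downregulation.

The 80% figure rests on limited evidence from the rostral dorsal striatum of young mice, so check it at the age and section level you use. Tell the donor what you find, too. If both regions lose the protein, assigning any phenotype to cortex will require a more selective deletion.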